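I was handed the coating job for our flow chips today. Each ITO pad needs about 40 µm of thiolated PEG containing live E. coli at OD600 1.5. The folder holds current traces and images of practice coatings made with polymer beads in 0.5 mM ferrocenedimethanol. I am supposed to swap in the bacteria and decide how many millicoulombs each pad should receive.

I cannot borrow the beads' charge target. Unlike beads, cells probably consume oxidized mediator, so below about 2 mM I should expect accumulating charge with little gel, even at this loading. Oxidant delivery has to outrun that consumption before time becomes useful.

I will therefore begin at 5 mM and +0.8 V with bacteria included, run for 10–120 s, and graph rinsed thickness against charge. That checks a threshold known from just one formulation. If the graph is flat, I will add mediator. If it climbs, I will pick the duration giving 40 µm.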